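How can sterilized soil fill with bacteria that nobody added? Irradiation can spare a few resistant cells, which may multiply after rewetting and be counted as the experimenter's strain. A remainder too small to notice at first can dominate the outcome if it reproduces.

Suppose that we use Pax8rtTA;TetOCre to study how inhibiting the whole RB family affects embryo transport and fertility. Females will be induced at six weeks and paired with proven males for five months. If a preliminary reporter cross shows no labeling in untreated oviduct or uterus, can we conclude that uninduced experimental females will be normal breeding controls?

That conclusion extends silence in two organs to the whole mouse, although a few escaping cells elsewhere could multiply. Recombined cells correspond to the soil's survivors, and RB inhibition supplies their stimulus to grow. In this line, thymic epithelium recombines without doxycycline, and RB family inactivation causes fatal overgrowth. Illness could therefore compromise both breeding groups. Unlike soil, the mice cannot simply be treated again, and lowering the doxycycline dose won't help.

1. List tissues where the mutation could cause disease, alongside those expressing Pax8. Include the thymus.
2. Collect them from six treated and six never-treated reporter mice of matching age.
3. Co-stain thymic sections for keratin, and score labeling among epithelial cells only.
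4. If they are labeled, pilot the real genotype with and without doxycycline before any pairing. Monitor breathing, and compare thymus weight and histology with Cre-negative littermates.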